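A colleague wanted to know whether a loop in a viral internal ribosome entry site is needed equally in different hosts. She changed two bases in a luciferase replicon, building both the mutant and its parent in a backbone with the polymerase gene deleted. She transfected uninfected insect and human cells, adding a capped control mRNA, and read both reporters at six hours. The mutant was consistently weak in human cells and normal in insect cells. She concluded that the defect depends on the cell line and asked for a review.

Her interpretation is reasonable, and the ordinary reporter comparison is the right analysis.

This pattern can mislead when the RNA replicates. An error-prone polymerase can restore the wildtype sequence, which may then take over in one host and give a disabled mutant a normal signal. In such an experiment, RNA from the permissive cells must be sequenced before anyone calls the altered positions dispensable.

Here, both constructs lack the polymerase gene, and the cells supply no replacement. The RNA is translated and eventually degraded without being copied. Revertants cannot be generated by replication, and a trace of wildtype cannot multiply. The light therefore reports on the RNA she delivered, and recovering it to look for reversion would add nothing.

She should finish the analysis as follows.

1. Confirm from her records that the templates were verified and the transcripts were similarly intact, since damaged RNA gives less light.
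2. Subtract the mock-transfected background from each reporter, and check that the readings fall within the instrument's linear range.
3. Divide the test reporter by the control reporter in each well to correct for delivery.
4. Divide the mutant's ratio by the parent's ratio within each cell line and experiment. This allows for the entry site working better in one line to begin with.
5. Compare the logarithms of those relative activities between lines across independent transfections, and report the difference with a confidence interval.
6. Measure reporter RNA at harvest if she wishes to attribute the effect specifically to translation, since faster decay could also lower the signal.

If the difference holds after normalization, she can report that the mutation has a cell-dependent effect and begin investigating why. She would need additional lines before extending the claim to insect and human cells in general.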